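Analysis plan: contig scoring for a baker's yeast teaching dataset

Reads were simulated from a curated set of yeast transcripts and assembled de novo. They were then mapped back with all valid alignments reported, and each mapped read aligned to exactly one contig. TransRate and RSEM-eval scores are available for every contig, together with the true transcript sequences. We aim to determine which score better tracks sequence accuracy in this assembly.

The natural first choice is one Spearman correlation per tool across all matched contigs, and that is appropriate here. It becomes misleading when contigs compete for multimapping reads, because an accurate but redundant contig can lose its reads to a longer one and receive a bottom score. Such assemblies need the comparison reported with and without bottom-scored contigs. In this dataset, no read aligns to a second contig, even with all alignments reported, so no contig can lose reads that way. We will run a single comparison.

1. We will pair contigs with true transcripts by reciprocal best alignment. Unpaired contigs will be counted separately, as the absence of a reciprocal hit does not establish an error.

2. For each pair, we will calculate precision P as correct bases over contig length and recall R as correct bases over transcript length. Accuracy will be F = 2PR/(P + R).

3. We will plot each tool's score against F to display the relationship.

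4. We will calculate each tool's Spearman correlation with F on the same complete set of paired contigs, giving tied values their average rank. Low-scoring contigs will stay in, since they are part of the grading being evaluated.

5. We will resample contigs with replacement, keeping each contig's two scores and accuracy together, and recalculate the difference between correlations in each resample. The 2.5th and 97.5th percentiles will give a 95% interval.

6. We will report the paired and unpaired counts, both correlations, and their difference with its interval.

If the interval excludes zero, we will conclude that the tool with the higher correlation tracks accuracy better in this assembly. Otherwise, we will report that the data do not separate them. The conclusion will not be extended to other assemblers or datasets.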